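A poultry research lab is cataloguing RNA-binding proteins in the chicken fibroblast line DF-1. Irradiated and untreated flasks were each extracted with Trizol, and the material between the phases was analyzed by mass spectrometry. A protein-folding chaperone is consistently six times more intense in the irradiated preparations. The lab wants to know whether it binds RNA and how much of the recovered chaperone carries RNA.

A quick subtraction would declare five-sixths of the chaperone bound, wrongly assuming equal background in both tubes. Crosslinked complexes increase the recovery of free protein, so the same result could arise with no chaperone bound at all.

Let B be bound signal, F the control's free signal, and k the factor by which free recovery rises. The observed ratio is (B + kF)/F = B/F + k. Replication cannot separate these two terms.

To remove k, label the cells by SILAC and pool equal irradiated and untreated populations before extraction. Free molecules of either label now travel together, so k = 1. The channels read CL = B + F and nCL = F. Hence B = CL − nCL, total free signal is 2 × nCL, and the bound fraction of recovered chaperone is (CL − nCL)/(CL + nCL).

Binding still requires a gel test. RNA retards linked molecules, so the normal-mass immunoblot band contains only free protein until RNase releases the rest. For equal aliquots, bound/free = (treated − untreated)/untreated. No increase leaves binding unproven. Evidence outside human cells is limited, so confirm that chicken nucleolin shifts.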